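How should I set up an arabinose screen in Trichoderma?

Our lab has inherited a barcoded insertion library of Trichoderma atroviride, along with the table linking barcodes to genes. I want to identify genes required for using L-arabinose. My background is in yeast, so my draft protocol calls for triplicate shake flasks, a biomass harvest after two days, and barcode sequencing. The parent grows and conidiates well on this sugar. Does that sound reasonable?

Use agar, and extract DNA from newly formed conidia. With liquid mycelium, plan for replicate fitness correlations of only about 0.1, compared with about 0.6 for spores from plates. A possible reason is that lucky germlings dominate a mass of fused hyphae, whereas sporulation returns nuclei to separate, mixable units.

Collect fresh conidia from rich agar supplemented with amino acids, nucleobases, and vitamins. Reserve a starting reference, and spread the rest on minimal agar containing 1% arabinose or 1% glucose. After about 84 hours at 28 °C, harvest and mix each replicate's conidia.

Average log2(final relative abundance / reference relative abundance) over each gene's barcodes. A hit needs fitness below −1.5 and fitness divided by its standard error below −3, against both the starting reference and glucose. The glucose plates filter out mutants that simply sporulate badly.

This advice rests on limited evidence, and agar itself may not explain the whole gain. Run a pilot, checking agreement between replicates as well as loss of known arabinose mutants.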